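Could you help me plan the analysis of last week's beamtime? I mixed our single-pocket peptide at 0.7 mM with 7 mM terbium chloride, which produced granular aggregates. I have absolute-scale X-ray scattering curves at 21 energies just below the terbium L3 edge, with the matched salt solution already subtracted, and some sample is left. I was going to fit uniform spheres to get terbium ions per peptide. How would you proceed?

Give your spheres three ingredients: peptide·Tbₓ, a separate TbCl₃ phase and water. At your tenfold excess, aggregates may collect salt that the blank cannot remove. Uniform spheres call all of it bound, which can inflate the answer roughly tenfold, even with charge-balancing chloride included.

1. At each q, solve I = I_S + 2f′I_C + (f′² + f″²)I_R, and confirm I_R ≥ I_C²/I_S.
2. For complex (1) and salt (2), convert volume fraction, density and formula mass into nᵢ = φᵢdᵢN_A/Mᵢ.
3. Set n_Tb = xn₁ + n₂ and Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w, where Z counts electrons and ρ_w = 0.334 e/Å³.
4. Jointly fit I_S = Δρ²P, I_C = Δρn_TbP and I_R = n_Tb²P, with P the absolute-scale factor for lognormal spheres. Your answer is x alone.
5. Step through x, refitting everything else within physical bounds, and report how those bounds change the acceptable range.

The salt phase is inferred, and the split is not unique. Pellet and wash your leftovers, then measure terbium by ICP-OES and peptide by ultraviolet absorbance. Trust that result if chi-squared barely changes with x.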